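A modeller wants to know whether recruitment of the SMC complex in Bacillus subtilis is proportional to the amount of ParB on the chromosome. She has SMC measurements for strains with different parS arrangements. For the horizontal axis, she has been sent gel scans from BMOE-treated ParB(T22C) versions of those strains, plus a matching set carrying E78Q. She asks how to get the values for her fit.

Start with what produces a dimer. Let L be the fraction of ParB on the chromosome, b and u the closed-gate fractions of bound and unbound protein, and e the cross-linking efficiency. Ignoring background, the dimer fraction is

D = e[bL + u(1 − L)] = eu + e(b − u)L.

D therefore tracks L only if b clearly exceeds u.

With normal hydrolysis, both are small, since much localized ParB apparently has an open gate. D stays near background even with all parS sites. With E78Q, u is large, because clamps close largely without parS. D is then high regardless of loading. Neither set supplies her axis.

She needs a signal arising from DNA association itself. Perform anti-ParB ChIP-qPCR on hydrolysis-proficient strains, measuring recovery relative to input at each parS, its flanks and a distant locus, against a parS-free baseline. For totals, use ChIP-seq, ideally spike-in normalized, and calculate

Occupancy = Σ(signal − background),

summing across entire observed enriched regions so that spreading is counted. Check against the fraction of fluorescent ParB in foci, then fit SMC recruitment to this relative occupancy.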